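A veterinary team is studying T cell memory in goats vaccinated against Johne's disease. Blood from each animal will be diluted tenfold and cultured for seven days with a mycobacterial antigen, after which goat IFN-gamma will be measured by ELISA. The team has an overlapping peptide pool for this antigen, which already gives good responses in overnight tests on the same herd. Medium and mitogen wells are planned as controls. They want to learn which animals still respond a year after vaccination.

Question 1. Why might this plan underestimate lasting immunity?

Answer. Overnight success does not show that a pool can drive a week of proliferation. Blood proteases probably destroy short peptides prematurely, so goats with good memory could release little IFN-gamma. Their mitogen wells would remain positive and conceal the problem.

Question 2. What should the team change?

Answer. They should stimulate the long cultures with the recombinant protein at 5 µg/mL, aiming for endotoxin below about 0.1 EU/mL. They should add a known protein antigen and a similarly produced irrelevant protein as controls. The pool remains useful overnight, although that favors circulating effector cells, and it may also suit isolated mononuclear cells.

Question 3. How can they tell whether this advice applies to goats?

Answer. The support is preliminary, comes from human blood and is inconsistent between laboratories. They should therefore test both formats, overnight and over seven days, in vaccinated and unexposed goats. Peptide reactivity seen only overnight implicates the format. Protein reactivity in unexposed animals suggests contamination or cross-reactivity, and those animals should define the cutoff.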